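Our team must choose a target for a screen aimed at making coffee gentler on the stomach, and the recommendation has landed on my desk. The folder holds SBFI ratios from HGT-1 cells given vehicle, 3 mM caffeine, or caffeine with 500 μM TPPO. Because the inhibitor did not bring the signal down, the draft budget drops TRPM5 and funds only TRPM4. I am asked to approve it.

I can't sign yet. In these cells, that much TPPO produces a caffeine-sized rise itself, so even a doubled signal is compatible with strong TRPM5 dependence. Switching drugs won't settle it, because nicotine lowers baseline sodium and 9-phenanthrol overlaps SBFI's spectrum.

I'll request separate, qPCR-verified knockdowns of both channels, with mock and non-targeting controls. For each group I'll divide the caffeine ratio by its vehicle ratio and subtract one. Any channel whose silencing reproducibly shrinks that response remains a candidate. We must also measure proton secretion, which may fall far less.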